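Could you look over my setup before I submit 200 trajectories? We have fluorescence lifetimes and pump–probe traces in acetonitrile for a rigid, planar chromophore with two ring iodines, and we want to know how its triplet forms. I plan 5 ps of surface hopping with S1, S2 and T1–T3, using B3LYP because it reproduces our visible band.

A quick run could give you the wrong crossing route, because it probably contains only weakly coupled ππ* states. Strong spin–orbit coupling comes through much higher excitations from iodine's lone pairs (nπ*). Simply adding roots will not fix this, since B3LYP tends to underestimate these charge-transfer states by more than 1 eV.

First locate the nπ* and C–I σ* singlets and triplets with ADC(2). Next, choose a functional that reproduces their energies, testing hybrids with about 50% exact exchange, even if your visible band worsens. Finally, propagate enough states to cover them.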